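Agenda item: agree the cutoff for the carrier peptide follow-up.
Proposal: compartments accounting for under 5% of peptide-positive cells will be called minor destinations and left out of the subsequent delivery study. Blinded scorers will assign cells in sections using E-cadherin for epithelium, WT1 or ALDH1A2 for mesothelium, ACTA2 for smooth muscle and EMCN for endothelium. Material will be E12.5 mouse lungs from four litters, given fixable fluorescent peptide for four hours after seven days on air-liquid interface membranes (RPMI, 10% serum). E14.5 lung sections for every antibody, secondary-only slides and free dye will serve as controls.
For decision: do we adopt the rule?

Blinded scoring limits observer bias, secondary-only slides cover background, and free dye helps distinguish peptide delivery from the behaviour of the label. The E14.5 sections will show that each antibody works. They will do so in tissue that developed inside an embryo, though, whereas the cells you score will have spent a week on a membrane in serum.

That week could change which compartments are there to be counted. Without blood flow, the endothelial network may regress. The mesothelium lies on the exposed surface, where it may be lost, or may turn down WT1 and ALDH1A2 and take on a mesenchymal character. Serum can also induce ACTA2 in fibroblasts and mesothelial derivatives. A cell of mesothelial origin full of peptide might therefore be scored as smooth muscle or left unassigned, with every control looking perfect. Having two mesothelial markers helps little if both fall together, and four litters would simply reproduce the same culture effect.

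The cutoff turns that uncertainty into a lasting exclusion. A compartment's share of positive cells depends on its abundance as well as its uptake. If recognisable mesothelium makes up only 3% of the explant and half of all cells take up peptide, it could be three quarters labelled and still fall below 5%. You would be calling it a minor destination when the peptide actually favours it. I cannot tell how much loss or marker drift your cultures will show, but the proposal cannot tell either.

I would not adopt the rule yet. First stain a few day-seven explants with the same panel beside freshly fixed lungs, and count each compartment regardless of peptide, including unassigned cells. If the compartments persist in their expected positions and in reasonable numbers, go ahead, but exclude one only when both its share of positive cells and the fraction of its own cells labelled are low. If a compartment is depleted or no longer identifiable, record it as not assessable and keep it in the delivery study.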